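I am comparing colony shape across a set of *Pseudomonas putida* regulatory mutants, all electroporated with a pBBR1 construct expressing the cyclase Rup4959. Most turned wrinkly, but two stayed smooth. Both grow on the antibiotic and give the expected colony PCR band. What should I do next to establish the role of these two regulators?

First rule out a broken plasmid, which resistance and PCR cannot do. One laboratory reported that electroporation rearranges this kind of construct, at an unstated frequency, whereas conjugation did not. Losing the cyclase would give you exactly these smooth colonies.

Extract the plasmid from both mutants and sequence it alongside the original. Grow the strains without selection, confirm plasmid loss, and reintroduce it by triparental mating with an *E. coli* donor and a pRK600 helper. Examine at least 50 exconjugants each after 48 hours at 30°C. Uniform wrinkling implicates the old plasmid. Continued smoothness justifies complementing the mutations.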